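A microscopist would naturally read PROX1 in a dividing retinal cell as evidence that horizontal neurons are multiplying. In human retinal organoids without the tumor suppressor RB1, however, proliferating cone precursors also make PROX1, and their divisions get credited to the neurons.

A microbiome analyst might equally infer bile acid conversion from finding most of the pathway's genes in stool. In short bowel syndrome this greatly overcalls the activity, probably because bacteria without the pathway have related genes. Both observers assign a signal to its best-known source when others are available.

**Exercise**

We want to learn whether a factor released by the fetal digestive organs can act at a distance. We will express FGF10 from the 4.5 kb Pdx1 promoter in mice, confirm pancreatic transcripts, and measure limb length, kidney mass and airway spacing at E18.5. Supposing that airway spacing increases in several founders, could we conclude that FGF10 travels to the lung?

**Solution**

The source is being identified solely by a promoter's name. Whenever an identifier is shared more widely than believed, the recognized population receives credit for another's work. Here the digestive organs would get the credit, like the horizontal neurons, while lung cells supply the signal. Local action would pass for transport.

Pdx1-driven FGF10 is in fact expressed in lung, and malforms it in about half of founders. The probable reason is that FGF10 maintains progenitors whose weak Pdx1 activity would normally end early. Finding no PDX1 in late wild-type lung therefore cannot rescue the claim.

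Withhold the conclusion and expect a local source. Sample every lobe of every founder, because a single lobe may be affected. Run transgene-specific RT-PCR, and locate producing cells by in situ hybridization at several depths, alongside nontransgenic littermates.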